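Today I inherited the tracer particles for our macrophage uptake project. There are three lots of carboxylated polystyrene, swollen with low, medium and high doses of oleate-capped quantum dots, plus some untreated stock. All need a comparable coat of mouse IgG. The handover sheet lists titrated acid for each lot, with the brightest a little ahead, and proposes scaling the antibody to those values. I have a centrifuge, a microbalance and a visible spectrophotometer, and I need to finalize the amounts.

Before allocating antibody, I must measure accessible carboxyls on each loaded lot with something I can bind, strip off and read in solution. Despite being hydrophobic, these dots accumulate on the outside of the beads. They probably occupy carboxyls there, while their oleate seems to supply groups that protons reach and larger molecules miss. The lot that titrates highest could couple worst. Swelling may leave around a third of the stock's capacity, but that estimate rests on one bead system and cannot correct three different doses.

A cleavable amine such as N-APPA would best match my EDC chemistry, but toluidine blue is simpler and suits my instrument.

1. I will set out replicates of all three lots, the untreated stock, and stock swollen without dots to reveal any solvent effect.
2. I will incubate each with about 3 mM toluidine blue at pH 8 for 20 minutes.
3. I will wash until the liquid is clear.
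4. I will desorb the dye in 1% SDS for 30 minutes, pellet the beads and record the supernatant volume.
5. I will read that liquid at 632 nm against an SDS blank. Leaving beads in it would add scattering and absorbance.
6. I will wash, dry and weigh the recovered beads, since every spin loses some.
7. Assuming one dye per carboxyl, I will calculate nmol/mg as 10⁶AV/(50,000lm). Here A is absorbance corrected for blank and any dilution, V is volume in mL, l is path in cm and m is recovered mass in mg.

This bulky dye may read about a third lower than a small amine, though it should rank the lots alike. IgG is far larger, so these values are only ceilings. I will optimize its input for each lot separately, with no-EDC controls to show adsorption. If microscope time is available, I will also locate the dots by electron microscopy.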